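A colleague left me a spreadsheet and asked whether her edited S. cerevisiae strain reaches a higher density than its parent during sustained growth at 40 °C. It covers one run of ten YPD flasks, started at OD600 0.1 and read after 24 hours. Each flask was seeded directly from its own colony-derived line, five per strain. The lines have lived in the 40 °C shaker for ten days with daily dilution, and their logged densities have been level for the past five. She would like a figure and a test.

I should compare these ten readings as they stand, using a two-sided Welch's t-test with five values per strain.

A single run would worry me if the cells had just come from 30 °C. For the first day or two after such a shift, a more tolerant strain can look the same as its parent, possibly because both still use material made at the cooler temperature. In that case I would ask for about a week of daily transfers in the heat before judging.

Her inocula, however, had already spent ten days dividing at 40 °C. Anything made before the shift has been diluted to a negligible share, and the log shows that growth has settled. This run therefore measures the state she cares about, and another week of culturing is unnecessary.

I will plot each flask as a point and report the difference in mean OD600, its 95% confidence interval and the p value. The legend will give the culture history and call the measurement 24-hour density, since it combines lag, rate and yield.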